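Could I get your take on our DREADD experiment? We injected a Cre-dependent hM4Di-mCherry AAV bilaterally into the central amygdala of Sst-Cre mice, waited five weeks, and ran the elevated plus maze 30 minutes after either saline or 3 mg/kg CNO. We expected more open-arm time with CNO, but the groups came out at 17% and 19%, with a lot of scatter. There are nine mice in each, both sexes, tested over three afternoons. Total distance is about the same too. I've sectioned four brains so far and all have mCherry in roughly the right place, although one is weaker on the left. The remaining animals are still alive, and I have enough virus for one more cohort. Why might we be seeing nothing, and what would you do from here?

Most likely the experiment is too noisy to show a modest effect. If your standard deviation is around 10 percentage points, nine per group only reliably detects a difference of about 14, so this result is inconclusive. The next possibilities are incomplete silencing and that these cells contribute little to baseline maze behavior, since their role is better established in conditioned fear. Your CNO dose, timing and expression period are all reasonable, and similar distances argue against sedation.

I'd save the virus and work in this order:

1. Plot individual mice by sex, day and testing order to look for an obvious source of scatter. Treat any pattern as a lead, given the numbers.
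2. Test the surviving mice on conditioned freezing, provided your protocol covers it. Give fresh, fully dissolved CNO or saline 30 minutes before training, then test recall drug-free the next day. Silencing these cells should impair learning, so reduced freezing would suggest the tool works. Avoid repeating the maze, because prior exposure lowers open-arm exploration.
3. Confirm inhibition directly. Patching mCherry cells in slices from two or three mice with 5 to 10 µM CNO is quickest. Otherwise, give CNO or saline before a stressor, perfuse 90 minutes after it, and compare Fos in mCherry cells. Baseline Fos is usually too low to show a decrease.
4. Map expression in every brain, blind to behavior, with inclusion criteria set beforehand. You want good bilateral coverage of the lateral division. One weaker side won't explain the result, but widespread patchiness could.

If silencing or coverage is poor, fix coordinates, titer or drug delivery first, with deschloroclozapine at 0.1 mg/kg as an alternative agonist. If both are good, use the last cohort to test inhibition after a stressor such as restraint, when these cells are more likely to be engaged. Size it from your observed scatter, probably 15 to 20 per group, habituate the mice to injections, and include mCherry-only controls given CNO.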